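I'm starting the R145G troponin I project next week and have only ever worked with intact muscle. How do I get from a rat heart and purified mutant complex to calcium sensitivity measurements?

You will permeabilize the muscle, swap in your complex by soaking it in an excess, and measure force in calcium buffers. Allow two days, and run wild-type exchanges from the same hearts as your control, since exchange itself alters phosphorylation and force.

Perfuse the heart with cold Krebs containing 20 to 30 mM BDM and dissect right ventricular trabeculae 100 to 200 µm wide. Skin them for several hours at 4 °C in relaxing solution with 1% Triton X-100 and protease inhibitors, then wash and attach aluminium T-clips. A typical relaxing solution has 10 mM EGTA, 5 mM MgATP, 1 mM free magnesium, 10 to 15 mM creatine phosphate, 1 mM DTT and 50 mM BES at pH 7.0, with potassium propionate to 180 mM ionic strength.

Dialyse the complex into exchange buffer, typically 200 mM KCl, 5 mM MgCl2, 5 mM EGTA, 1 mM DTT and 20 mM MOPS at pH 7.0. Spin out aggregates, incubate trabeculae in 1 to 2 mg/mL overnight at 4 °C, and wash thoroughly in relaxing solution.

Mount at a sarcomere length of 2.2 µm and 15 °C. Activate at pCa 4.5, relax at pCa 9, then record steady force at eight or so values between 6.5 and 5.0. Repeat the maximum and reject preps losing over 20%. Fit each with the Hill equation, aiming for two or three preps per group from five or six hearts. Calculate solutions with MaxChelator and make one batch for the whole study.

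Expect R145G to increase calcium sensitivity and possibly resting force, so measure pCa 9 force with and without BDM before subtracting it as passive. Freeze each prep to quantify exchange, most easily through a tagged subunit. Practise on unexchanged trabeculae first to save protein.

Troponin I phosphorylation lowers calcium sensitivity, so check both groups on a Phos-tag blot. Some native protein remains, and kinases in fresh tissue may phosphorylate your complex when ATP is present. If levels are high and you need an unphosphorylated baseline, apply lambda phosphatase after exchange, just before measuring, accepting that it dephosphorylates other proteins too.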